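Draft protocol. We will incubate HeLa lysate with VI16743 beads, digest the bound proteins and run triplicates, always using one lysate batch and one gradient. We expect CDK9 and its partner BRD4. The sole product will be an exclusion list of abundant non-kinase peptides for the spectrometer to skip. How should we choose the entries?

Comments. Drifting retention times are the obvious concern, but the fixed gradient should keep them within ordinary windows.

A protein recovered beside its partner is easily called a passenger, although it may grip the bait itself, and direct targets then go uncounted. Diverse kinase-inhibitor beads, including these, enrich BRD2, BRD3 and BRD4, probably through their bromodomains, so a target table would list them as putative direct binders.

That error requires a claim about how proteins arrived, and your list makes none. A peptide consumes the same instrument time by either route, so select by abundance as usual.

1. Rank non-kinase peptides by mean intensity.
2. Keep the strongest seen in all three runs, including any from BRD proteins.
3. Enter their mass-to-charge values and retention windows.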